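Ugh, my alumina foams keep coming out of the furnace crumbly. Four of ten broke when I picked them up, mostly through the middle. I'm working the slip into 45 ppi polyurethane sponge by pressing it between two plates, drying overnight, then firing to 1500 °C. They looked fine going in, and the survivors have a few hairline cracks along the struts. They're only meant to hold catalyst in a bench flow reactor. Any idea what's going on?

My best bet is that the sponge is burning out too fast. Polyurethane expands and gives off gas while the alumina is still fragile, splitting the struts lengthwise. Look at the broken faces with a hand lens to separate the likely causes:

1. Split but well-coated struts point to burnout. Heat at 0.5 to 1 °C/min to 600 °C with good ventilation, hold for an hour, then continue at 3 to 5 °C/min. Cool no faster than 5 °C/min.

2. Thin or missing struts in the middle mean too little slip stayed there. Compress and release the sponge several times while submerged, then press out the excess using spacers. Aim for 75 to 80 wt% solids, with dispersant and 1 to 2% PVA binder.

3. Chalky struts that rub to powder are undersintered. Try 1550 to 1600 °C for two hours if your furnace allows, or use submicron alumina.

Next time, cut one dried foam in half before firing. If its centre is damp, give the rest a few hours at 60 to 80 °C. If it's dry and evenly coated, change only the ramp.

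Should they still be fragile, dip the fired foams in thinner slip, blow the pores clear and refire. A few hairline cracks are normal with this method and fine for a bench catalyst support.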